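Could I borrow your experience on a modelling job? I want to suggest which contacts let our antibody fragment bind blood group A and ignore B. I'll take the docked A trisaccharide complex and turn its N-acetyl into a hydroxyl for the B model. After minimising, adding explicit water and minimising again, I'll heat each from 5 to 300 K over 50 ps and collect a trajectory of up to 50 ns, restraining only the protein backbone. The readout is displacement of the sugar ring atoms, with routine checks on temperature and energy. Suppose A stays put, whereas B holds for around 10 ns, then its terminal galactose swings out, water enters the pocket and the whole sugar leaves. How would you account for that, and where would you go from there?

The order of events is informative, because the sugar that moves first is the one you edited. Replacing the acetamido group with a hydroxyl removes a carbonyl, an NH and a methyl group that could provide hydrogen bonds and packing, and leaves room for water.

Could the departure be an accident of the starting model? The edit removes atoms, so it is unlikely to introduce a clash, provided you assign proper galactose parameters. After two minimisations and heating, severe strain should also show itself well before 10 ns. Chance matters more for the timing, since one escape cannot define a lifetime. However, a loss that starts at the altered residue and agrees with the known specificity is more plausibly a real weakness of that pose.

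The backbone restraints could prevent the loops from accommodating B, and both models inherit a docked pose. That limits you to conclusions about this geometry. Since the antibody really does ignore B, though, there is little reason to suspect that you are suppressing a good alternative binding mode.

My working explanation would be that the N-acetyl group anchors the terminal sugar of A. Without it, galactose is held loosely, water replaces its hydrogen bonds, and the remaining contacts cannot retain the trisaccharide. Ring displacement alone will not name the residues, so extract the persistent contacts to the acetamido carbonyl, NH and methyl in A, and the order in which the shared contacts break in B. Check that this sequence recurs with fresh velocities and freed binding loops, without treating 10 ns as a measured residence time. Then mutate the leading contact residues and measure binding to both antigens, using a relative free-energy calculation if you want a numerical prediction of selectivity.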